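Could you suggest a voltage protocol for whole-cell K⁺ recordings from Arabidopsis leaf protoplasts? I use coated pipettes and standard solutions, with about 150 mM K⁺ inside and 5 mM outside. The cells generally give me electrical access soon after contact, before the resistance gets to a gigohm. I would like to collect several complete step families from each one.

Leaf protoplasts that open before gigasealing often develop a runaway inward current and die when held negative, although they tolerate short negative pulses. Skip the customary hold near the K⁺ equilibrium potential, and select 0 mV before touching the cell. Let the current subside and flatten, which usually takes under ten minutes, then give 20–30 seconds at 0 mV after every sweep. Accept that K⁺ channels remain open, and avoid ordinary leak subtraction. The evidence is one group's experience with protamine-coated pipettes, so track how well your own cells last.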